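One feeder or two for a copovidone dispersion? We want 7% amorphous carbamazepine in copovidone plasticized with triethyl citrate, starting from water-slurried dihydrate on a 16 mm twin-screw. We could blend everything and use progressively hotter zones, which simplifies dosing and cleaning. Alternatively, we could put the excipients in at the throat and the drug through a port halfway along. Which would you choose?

Best answer: Your options differ in what surrounds the drug at the moment it changes form. A solid that has just lost its structure can be unusually easy to dissolve, but only until it orders itself again. Surroundings that soften later miss the opportunity.

This dihydrate sheds water at 40–80 °C, probably leaving such a disordered solid, and recrystallizes at about 85–90 °C. In plasticized Soluplus, preblending forfeits its advantage over anhydrous drug. I suspect your copovidone would also soften too late, leaving crystals that you might blame on poor miscibility, though the evidence doesn't extend to that polymer.

I'd use two feeders, so that the hydrate enters a carrier already melted and cooled. First confirm by calorimetry that your batch shows a recrystallization exotherm after dehydration. Then check that some plasticizer level gives roughly 1,000–10,000 Pa·s and acceptable torque near 60 °C. If none does, you need a softer carrier.

Melt the excipients through two kneading blocks, hold the drug port and later zones near 60 °C, and put a 90° kneading block immediately after the port. Run anhydrous drug identically. If the benefit carries over, the hydrate strand should show fewer crystals by polarized light microscopy.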